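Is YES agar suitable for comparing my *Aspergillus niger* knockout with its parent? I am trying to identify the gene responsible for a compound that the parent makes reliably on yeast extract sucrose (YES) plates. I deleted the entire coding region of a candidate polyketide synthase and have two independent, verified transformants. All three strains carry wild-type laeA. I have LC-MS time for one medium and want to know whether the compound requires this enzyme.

Most people would start with the medium on which the parent gives a strong peak, and here that is correct. Use YES.

The time to worry is when the missing gene encodes a regulator. In *A. niger*, YES allows asperrubrol, atromentin and JBIR86 to be made without LaeA, whereas Czapek yeast autolysate agar exposes their dependence on it. That can happen because a regulatory mutant retains the biosynthetic genes, which might be switched on another way. Your strains have intact laeA, and what you removed is the candidate enzyme itself. No medium can switch on a gene that is gone, so high production simply makes the comparison clearer.

1. Inoculate at least three YES plates each with the parent and both transformants, using one batch of agar and matched spore numbers. Keep an uninoculated plate as a blank.
2. Incubate under the conditions that already give you the compound. Seven days at 25 °C without light is a reasonable default.
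3. Check that growth is comparable, then take three plugs from equivalent positions on every plate.
4. Extract with ethyl acetate, dichloromethane and methanol. Remove the solvent and dissolve the residue in methanol.
5. Run the samples together, with solvent blanks to catch carryover. Identify your peak by mass and retention time, and compare its area across strains.
6. Inspect a few unrelated metabolites to make sure the knockout extractions worked.

If the peak is strong in the parent and absent from both transformants, you have good evidence that production requires the synthase. Restoring the gene would strengthen the case. If the peak persists, the enzyme is not essential for making it, so consider another candidate or a redundant enzyme. If the parent also lacks the peak, that batch has tested nothing and should be repeated. You do not need a second medium for this question.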